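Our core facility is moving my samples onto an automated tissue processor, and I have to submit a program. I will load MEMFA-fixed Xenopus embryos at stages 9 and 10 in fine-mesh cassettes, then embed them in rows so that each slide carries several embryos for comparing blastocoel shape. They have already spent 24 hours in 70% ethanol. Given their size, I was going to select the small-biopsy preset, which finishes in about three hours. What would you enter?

Stages 9 and 10 are what catch my eye, because those embryos are loaded with yolk in a way that a biopsy is not. The preset keeps xylene brief to protect small specimens from hardening. With yolky embryos, a far longer bath is reported to cut better, perhaps because alcohol is slow to leave the yolk and hinders wax entry. A machine gives you no reason to assume otherwise.

Enter a custom program with one hour of absolute ethanol, one hour of absolute isopropanol, **12–16 hours of pure xylene** at ambient temperature, and one hour of paraffin at 65°C. Starting at five in the afternoon with a 14-hour xylene step finishes at about ten next morning. Be there to embed, since extra time in hot wax has not been validated. Section at 8–10 μm.

Send one cassette of spares through first and inspect the vegetal yolk and blastocoel roof. The recommendation is an unquantified observation from one lab, and your processor may behave differently. If you need to adjust it, alter only the xylene time within a single batch and compare intact sections per embryo.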